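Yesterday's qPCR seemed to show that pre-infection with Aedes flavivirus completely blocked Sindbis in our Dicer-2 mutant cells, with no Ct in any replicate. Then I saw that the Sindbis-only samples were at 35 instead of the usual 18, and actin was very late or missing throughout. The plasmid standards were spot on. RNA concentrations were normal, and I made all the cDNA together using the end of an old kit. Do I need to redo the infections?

Probably not. Late or missing actin throughout, with good plasmid standards, points to failed reverse transcription, and the old kit is the obvious suspect. This run says nothing about blocking, though. With the Sindbis-only samples 17 cycles late, even a small difference could push the others beyond detection.

Remake cDNA from a few of the same RNAs with a fresh kit, alongside an RNA that worked before. Run actin and Sindbis, including an old, good cDNA and no-RT controls. If actin recovers and Sindbis alone returns to about 18, remake the rest.

If only the previously good RNA works, yours is either degraded or carrying an inhibitor such as phenol, guanidine or ethanol, and both can give normal concentration readings. Reverse transcribe a tenfold dilution: an earlier Ct means inhibition, which a column cleanup should fix. Check integrity on a gel or Bioanalyzer, remembering that insect 28S rRNA splits on heating, so one main band is normal. Only degraded RNA, with no spare cells or lysate, would mean repeating the infections.

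On the rerun, confirm Aedes flavivirus in the pre-infected samples, and titre Sindbis from any saved supernatants as an independent check on blocking. If blocking holds up, compare the viability of flavivirus-only and mock cells at your harvest time. Without Dicer-2, a normally harmless virus may damage cells enough to mimic exclusion.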